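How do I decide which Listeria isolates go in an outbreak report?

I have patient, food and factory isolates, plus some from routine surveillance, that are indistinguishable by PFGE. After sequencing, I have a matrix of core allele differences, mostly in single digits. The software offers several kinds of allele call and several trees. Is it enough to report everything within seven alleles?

No. The same lineage can turn up at unconnected factories, and an isolate from elsewhere may be nearer to your outbreak isolates than some are to each other. What distinguishes members is shared ancestry, sometimes marked by just a few loci.

Choose summary calls, meaning assembly-based and assembly-free results combined, or use assembly-based calls alone. Assembly-free core calls by themselves can misplace an outsider, possibly through missing loci. Set missing data to be ignored pairwise.

For the tree, choose neighbor joining. UPGMA assumes a constant rate, so it can pull in a nearby outsider before a true member with extra mutations. Minimum spanning trees can leave the boundary unclear.

Include plenty of factory isolates and known unrelated PFGE matches, and root on the same sequence type with a different pattern. Your provisional outbreak is the clade holding the source isolates and linked patients.

How often these settings fail is not established. Check that known outsiders stay outside, always confirm by whole-genome MLST or SNPs, and weigh exposure and traceback before reporting.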